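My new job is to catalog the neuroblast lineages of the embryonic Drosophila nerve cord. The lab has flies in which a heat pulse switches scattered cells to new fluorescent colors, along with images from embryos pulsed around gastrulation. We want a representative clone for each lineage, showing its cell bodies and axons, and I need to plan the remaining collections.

My instinct is to pulse early so that everything inherits a color. However, Flybow apparently switches only once a neuroblast has delaminated, so I would largely miss those that emerge late. I will heat two independent cohorts once each, at stages 5–8 for early lineages and at stage 11 for late ones. Since the first division often precedes the switch, I should expect many clones to lack their oldest neurons. These windows are not proven optimal. I will keep score by lineage and cohort, and shift the pulse toward the delamination time of anything scarce.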